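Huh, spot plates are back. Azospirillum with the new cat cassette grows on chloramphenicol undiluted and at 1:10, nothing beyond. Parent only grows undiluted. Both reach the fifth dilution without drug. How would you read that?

I'd read that as marginal resistance at best, and not yet usable for selection on these plates. The cassette strain plates about ten thousand times worse on the drug, and its one-dilution advantage could be noise. Dense spots often survive chloramphenicol, as your parent shows.

There are three explanations worth considering, likeliest first:

1. Expression is too weak for this dose, so crowded cells collectively inactivate the drug while isolated ones fail. A lower dose may work, but the lasting fix is a promoter and ribosome binding site proven in Azospirillum.
2. Only a few cells still carry the cassette, because the culture is mixed or a plasmid is unstable. Purify single colonies and retest those that are PCR-positive.
3. The cassette is defective and both strains are showing background. Sequence it, including the promoter.

Next, spot both strains at matched OD on zero, an eighth, a quarter, half and the full dose. Meanwhile, PCR about ten colonies from the drug-free plate, since negatives would point to loss or a mixture.

You want a dose where the cassette strain forms single colonies out to about the fifth dilution while the parent fails. Confirm it by spreading the parent at real selection density. If both strains stop at the same dose, subdivide the interval below it, since twofold steps can miss a narrow window. If no such window exists, switching to kanamycin or tetracycline, after checking the parent's sensitivity, is probably quicker than tuning cat.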